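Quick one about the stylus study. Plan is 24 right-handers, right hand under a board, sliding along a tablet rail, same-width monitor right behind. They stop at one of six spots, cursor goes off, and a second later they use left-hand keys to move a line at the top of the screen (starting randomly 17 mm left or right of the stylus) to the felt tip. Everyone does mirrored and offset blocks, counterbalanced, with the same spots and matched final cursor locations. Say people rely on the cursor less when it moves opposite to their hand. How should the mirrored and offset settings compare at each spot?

Each setting should reflect the felt hand position, a pull towards the last cursor position, and any error in translating that into a screen location. The last could easily be a centimetre or so and vary across spots. However, both conditions use the same hand, spots, screen and response, so it should cancel in the difference at each spot. To mislead you, it would have to change with the mapping. Recalibration over a block could do a little of that, but matched endpoints give both blocks the same final mismatches, and counterbalancing spreads carryover between them.

The starting line could also anchor responses. Its left and right starts average to the true stylus position, so anchoring would shrink the shifts in both conditions. That could reduce your difference somewhat, but would not reverse it.

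Because the final cursor locations match, the gap between hand and cursor is also the same at each spot. What remains in the comparison is that gap multiplied by the difference in reliance on the cursor.

Mirrored settings should therefore be pulled less towards the cursor than offset settings. Where the cursor ends to the right of the stylus, they should lie to the left of the offset settings, and vice versa, with no difference wherever cursor and stylus coincide. For illustration, weights of 0.2 and 0.4 with a 30 mm gap would separate them by 6 mm. Code the differences as towards or away from the cursor before pooling, so that opposite sides don't cancel.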